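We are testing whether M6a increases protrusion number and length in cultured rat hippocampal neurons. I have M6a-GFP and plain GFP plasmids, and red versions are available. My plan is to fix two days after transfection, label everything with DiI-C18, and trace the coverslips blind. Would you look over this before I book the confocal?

Keep the blinding, but change what you trace. DiI can stop short in M6a tubules or miss them, selectively reducing the counts and lengths you expect to rise.

The simplest plan is to measure M6a-GFP directly. Replace plain GFP with a GFP-tagged membrane protein that reaches the neuronal surface without causing tubules.

Spend your first session imaging both groups alive and then fixed. Paraformaldehyde can itself remove or shorten protrusions. If tag-based number or length goes down, do the experiment live.

If fixation passes and you prefer one stain throughout, use red versions of both membrane constructs with NBD-C6-sphingomyelin for better tip labeling. After 30–60 minutes in 4% paraformaldehyde, incubate with 5 µM in PBS for 1–3 hours at room temperature and wash gently without detergent. Its advantage is only qualitatively established for one protein, so verify that separate dye and tag tracings give matching counts and lengths within your tracing error.

Set your minimum length in advance, and retain the whole distribution if short protrusions matter.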